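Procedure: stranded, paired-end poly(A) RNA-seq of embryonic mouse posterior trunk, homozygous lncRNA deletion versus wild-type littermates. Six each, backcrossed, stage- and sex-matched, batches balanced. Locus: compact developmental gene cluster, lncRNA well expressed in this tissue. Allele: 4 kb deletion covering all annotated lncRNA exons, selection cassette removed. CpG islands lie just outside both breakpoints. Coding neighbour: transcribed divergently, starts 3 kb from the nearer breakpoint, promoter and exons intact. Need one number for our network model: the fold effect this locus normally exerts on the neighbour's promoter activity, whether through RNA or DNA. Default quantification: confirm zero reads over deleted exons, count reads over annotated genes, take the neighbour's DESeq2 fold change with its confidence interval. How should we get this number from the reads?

The neighbour's fold change reflects promoter activity only if the counted RNA starts at that promoter. Backcrossing, matching and balanced batches address the usual confounders, and removing the cassette eliminates a foreign promoter. Losing DNA elements along with the lncRNA is acceptable because the model includes both routes.

The deletion also joins sequences that were 4 kb apart and removes any termination signals between them. Both CpG islands survive, and either may act as a promoter. The far island moves from about 7 kb to about 3 kb from the neighbour. Any transcription heading from it towards the neighbour, which previously ended within the deleted segment, could now continue through the neighbour on its sense strand.

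Such RNA could be spliced and polyadenylated, so even stranded counting would assign it to the neighbour. Counts could rise with no change at the native promoter, or readthrough could interfere with that promoter. Either would be a property of the new allele and not the locus's normal action. Zero reads over deleted exons cannot exclude this, nor can a tight confidence interval.

The existing reads can test the risk. They should be aligned to wild-type and deletion sequences with novel splicing allowed, then compared by strand from the far island through the neighbour. The telling signs are mutant-specific coverage across the breakpoint and intervening 3 kb, and splice junctions or read pairs linking upstream sequence to the neighbour's exons. Junctions matter because splicing could leave the interval nearly empty. Subtracting such reads would not rescue the estimate, since downstream exons are shared and interference would remain.

The number should therefore be taken only after this transcript reconstruction. If upstream-linked RNA is negligible and the native first exon changes in step with the gene body, use the DESeq2 wild-type-to-mutant ratio and its interval as a proxy for the promoter effect, assuming unchanged RNA stability. If appreciable readthrough appears, report that this allele and these reads cannot supply the number.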